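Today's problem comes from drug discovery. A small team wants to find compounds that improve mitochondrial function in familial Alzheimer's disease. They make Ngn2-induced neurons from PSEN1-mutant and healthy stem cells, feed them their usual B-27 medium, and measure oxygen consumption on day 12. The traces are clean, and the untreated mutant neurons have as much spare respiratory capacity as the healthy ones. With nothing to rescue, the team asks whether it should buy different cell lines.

Matching traces like these can begin in the feeding bottle. Standard B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably cushion the very stress that sets mutant neurons apart. So before you replace the lines, make B-27 minus antioxidants your primary condition.

Start with five days of doxycycline to induce Ngn2. You can speed maturation by co-inducing miR-9/9* and miR-124, but avoid constructs carrying the protective protein Bcl-xL. On day 5, stop doxycycline and give every line Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Feed every three days, keeping sister wells on complete B-27.

Now, please write this down. Measure on both day 12 and day 20. The deficit can show by day 12 with the microRNAs, but Ngn2 alone may need until day 20.

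Run the assay in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Inject 1 µM oligomycin, then FCCP titrated around 0.5 µM, then 0.5 µM rotenone and antimycin A. Subtract the final rate from the FCCP rate and from the last baseline rate. The first difference divided by the second is your spare capacity.

Count nuclei and stain for maturation markers, so that cell loss or slow development cannot fool you, and back up the result with the fraction of CellROX-positive neurons. If the healthy cells suffer, shorten the withdrawal equally for everyone.

The evidence is thin and laboratories disagree, so use those sister wells to check the effect and its size before screening anything. If a gap opens, your compounds will be tested against a vulnerability under reduced antioxidant support.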